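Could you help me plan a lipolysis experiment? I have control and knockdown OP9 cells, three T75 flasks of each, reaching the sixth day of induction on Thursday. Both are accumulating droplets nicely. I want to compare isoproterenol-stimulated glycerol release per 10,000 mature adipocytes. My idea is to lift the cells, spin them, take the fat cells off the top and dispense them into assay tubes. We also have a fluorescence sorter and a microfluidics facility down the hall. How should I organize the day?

A glycerol reading from skimmed material could suggest weak lipolysis when the tubes simply contain few adipocytes. Expect your OP9 pellet to hold the whole differentiation range, around 7–40 µm, including many cells beyond 35 µm. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can produce floating adipocytes, but why cultures differ is unknown.

1. Save some mixed suspension from each line, spin the remainder gently and retain everything.
2. Inspect the surface, liquid and pellet for nucleated, lipid-rich cells. Pellet recovery is poorly quantified, so compare counts and diameters with the saved suspension, particularly above 30 µm. Free oil suggests breakage.
3. If a cell layer floats, recover and wash it.
4. For pelleted adipocytes, or size-matched groups, ask the facility about deterministic lateral displacement. Pillar gaps of 42 µm with a one-fifteenth row shift cut at about 19 µm. Calibrate with your cells, stir and filter the input, and spin gently afterward to undo the roughly fortyfold dilution. Conventional sorting can cost half your large cells even at 10 psi.
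5. Confirm maturity by diameter and droplet appearance, then dispense equal numbers for basal and stimulated measurements.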